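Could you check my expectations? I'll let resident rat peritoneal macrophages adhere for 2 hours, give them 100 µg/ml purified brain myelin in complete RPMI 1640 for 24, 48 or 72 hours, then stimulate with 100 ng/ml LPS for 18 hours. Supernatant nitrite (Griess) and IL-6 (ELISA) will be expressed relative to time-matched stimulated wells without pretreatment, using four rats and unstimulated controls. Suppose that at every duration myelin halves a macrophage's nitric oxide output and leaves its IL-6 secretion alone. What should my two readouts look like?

Let's write each readout as the number of living cells, multiplied by output per cell over 18 hours, divided by medium volume. Nitrite is a stable product of nitric oxide and accumulates roughly in proportion to its production, while IL-6 accumulates directly. If cell numbers and volumes match, our ratios report the change per cell.

So we first ask whether up to three days of myelin could kill or detach the macrophages. Losing 30% would turn our expected 50% nitrite and 100% IL-6 into about 35% and 70%. But ingesting myelin is a normal macrophage job, and 100 µg/ml is an ordinary loading dose, so we expect lipid-laden, living cells. Resident peritoneal macrophages divide little in these conditions, and the time-matched wells account for ordinary attrition and drifting LPS responsiveness. A large myelin-specific loss is unlikely, and preserved IL-6 would itself argue against it.

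Next we ask whether the Griess reading has a background that could hide the halving. RPMI contains plenty of nitrate, but the direct Griess reaction does not detect it, so it only matters if we add a reduction step. Leftover myelin could scatter light, but routine washing before LPS and clearing the supernatant make that small. With standards and blanks in complete medium, the remaining background should be well below the strong nitrite response of rat macrophages.

We should therefore see nitrite at about 50% and IL-6 at about 100% of the matched LPS controls after 24, 48 and 72 hours, giving two roughly flat lines. Raw concentrations may change with culture age, and unstimulated wells should be low for both. Longer pretreatment will not compound the halving, because each measurement reflects the same 18-hour stimulation.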